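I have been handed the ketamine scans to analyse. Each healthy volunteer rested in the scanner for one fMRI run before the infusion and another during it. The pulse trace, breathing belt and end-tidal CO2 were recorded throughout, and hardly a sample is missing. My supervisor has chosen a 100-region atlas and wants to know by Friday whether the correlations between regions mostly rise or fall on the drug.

First I must add spatial independent component analysis (ICA) to the clean-up, because even these recordings miss structured, drug-related artefacts that mimic coupling. Under ketamine, physiological or tissue regression can give mostly increases, while removing ICA noise components gives mostly decreases. I will compare pipelines with and without ICA, always retaining motion terms. I will also add phase-randomised copies of the ICA and physiological regressors to the tissue model. If increases persist, regressor count does not explain a reversal. I will favour ICA but report every version, since it can also remove neural signal.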